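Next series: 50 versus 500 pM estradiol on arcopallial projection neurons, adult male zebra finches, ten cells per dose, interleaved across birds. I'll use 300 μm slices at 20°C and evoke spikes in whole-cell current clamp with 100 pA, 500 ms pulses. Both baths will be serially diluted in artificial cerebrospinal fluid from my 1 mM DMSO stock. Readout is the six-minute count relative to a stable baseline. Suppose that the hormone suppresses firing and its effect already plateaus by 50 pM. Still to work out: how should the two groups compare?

The two groups should show about the same suppression. At six minutes, spike counts should have fallen to a similar fraction of baseline at 50 and 500 pM, with any gap between the means reflecting ordinary variation among cells and birds.

If the effect has already plateaued by 50 pM, both doses sit on the flat part of the concentration-response curve, and ten times more hormone adds no further suppression. The plateau need not be complete silence, and its depth can't be predicted from the doses alone.

Serial dilution does leave the high-dose bath with ten times more DMSO, so could the solvent separate the groups? Going from 1 mM to 500 pM is a two-million-fold dilution, giving 0.00005% DMSO, or roughly 7 μM. The 50 pM bath contains a tenth of that. Even the higher level is 2,000 times below the 0.1% routinely used as a vehicle in slice recordings, far too little to plausibly shift firing. The dilution scheme can stay as it is.

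Temperature, slice thickness, current step and recording time are shared by both groups. Interleaving spreads bird-to-bird differences across doses, and normalising each cell to its own baseline reduces the influence of starting excitability. With ten cells per dose, I expect two overlapping clusters below 100% of baseline, and a between-dose difference near zero.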